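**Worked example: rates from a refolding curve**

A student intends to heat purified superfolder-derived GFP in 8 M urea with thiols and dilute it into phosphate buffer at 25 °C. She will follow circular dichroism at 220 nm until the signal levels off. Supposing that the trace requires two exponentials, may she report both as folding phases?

The answer depends on what the signal measures. When this protein is refolded from hot urea with thiols and followed by fluorescence, about 10–20% of the recovery comes in a slow phase at the rate of chromophore maturation. Fluorescence requires a chemically complete chromophore, so in those experiments the slowest rate is compared with that of a dithionite-reduced aliquot before it is assigned to folding.

The student, however, is recording circular dichroism in the far ultraviolet. At 220 nm the signal comes mainly from the peptide backbone and reports secondary structure. A molecule that has regained its structure contributes whether or not its chromophore can yet emit light. The ordinary analysis therefore applies, and a dithionite sample is unnecessary.

She should subtract the buffer baseline and fit the ellipticity to θ(t) = θ∞ + B1 exp(−k1t) + B2 exp(−k2t), where θ∞ is the final value, B1 and B2 are amplitudes, and k1 and k2 are rates. She should then report both as folding phases, giving each rate with its share of the observed change.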